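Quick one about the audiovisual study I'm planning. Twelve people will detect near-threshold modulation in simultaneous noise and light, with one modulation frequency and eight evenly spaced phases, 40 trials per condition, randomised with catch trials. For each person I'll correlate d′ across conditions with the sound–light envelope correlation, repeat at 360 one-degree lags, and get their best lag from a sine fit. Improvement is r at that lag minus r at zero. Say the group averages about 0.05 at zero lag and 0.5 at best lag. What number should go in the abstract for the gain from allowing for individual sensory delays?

Finding a lag by maximising a correlation works well with long, irregular signals, where many independent points keep chance correlations small and the true lag gives a distinctive peak. Your design has eight d′ values per person and a periodic stimulus, so it matters how much the fit can achieve on noise.

With one frequency, the envelope correlation is the cosine of the phase difference. Shifting the lag therefore makes r trace a perfect sinusoid for any eight values, including random ones, and a good sine fit is no evidence of a delay. Picking the peak is equivalent to regressing those eight values on a sine and a cosine and taking the multiple correlation, which cannot be negative.

For independent, roughly normal noise, two predictors and eight points give an expected R² of 2/7 and a mean best-lag r of about 0.49. The expected r at zero lag is zero. Across twelve people, the mean best-lag r would have a standard error of roughly 0.06. You would need a group mean above about 0.6 to suggest real phase dependence, and 0.5 is almost exactly what chance predicts. More trials would help a real effect emerge, but would not lower this baseline.

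So don't put 0.45 in the abstract as a gain from sensory delays. Those results would show no detectable gain beyond fitting, although they would not prove that delays are absent. Shuffle the phase labels within each person, rerun the whole procedure, and report the observed improvement alongside the shuffled one, which should be about 0.49. For a usable estimate of the gain, fit each lag on half the trials and calculate r at that lag minus r at zero on the other half, estimating false alarms separately in each half. Report that held-out gain with its interval. On these numbers, I would expect it to be near zero.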